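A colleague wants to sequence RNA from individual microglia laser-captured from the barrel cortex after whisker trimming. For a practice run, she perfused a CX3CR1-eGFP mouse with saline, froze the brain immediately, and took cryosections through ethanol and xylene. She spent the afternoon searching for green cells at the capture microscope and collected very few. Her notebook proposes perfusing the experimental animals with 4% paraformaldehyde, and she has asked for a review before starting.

Weak eGFP is usual in plain fresh-frozen brain, but the proposed remedy would lower both RNA yield and quality. Soluble eGFP can stay visible without aldehydes if the brain receives sucrose before freezing.

She should perfuse with 20 ml of phosphate-buffered saline (PBS), follow with 20 ml of 20% sucrose in PBS, and refrigerate the brain overnight in 30% sucrose in PBS. She should then freeze it in isopentane at −40 °C and store it at −80 °C for at least a day.

Sections cut at 8 µm go straight from the freezer through 70%, 95%, 100% and 100% ethanol for one minute each, then through two five-minute xylene baths. After at least an hour under vacuum, she has three hours to capture.

An RNA integrity number (RIN) above 8 is achievable despite the soak. Because the evidence comes from one laboratory, she should first confirm that cells show on a fully dried slide and measure RIN in the leftover tissue. Fixation deserves consideration only if that pilot fails.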